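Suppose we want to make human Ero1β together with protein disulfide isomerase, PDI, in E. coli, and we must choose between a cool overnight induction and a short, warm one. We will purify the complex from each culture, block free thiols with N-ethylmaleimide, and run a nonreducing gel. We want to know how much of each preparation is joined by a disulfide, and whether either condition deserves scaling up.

Expect only about 15% to run linked, even with the partners at 1:1. Change PDI's Cys400 to alanine and that becomes about 90%. This is the resolving cysteine of the a′ active site, which releases bonded partners, and thiol blocking cannot be trusted to stop it. So run a reduced lane for the partner ratio, and run blocked C400A complex beside blocked wild type. Neither comparison measures wild-type bonding, since partners can associate without a bond and the mutation might lock in a fleeting one. We will write each wild-type value as "at least this much" and reject neither induction for a faint linked band.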